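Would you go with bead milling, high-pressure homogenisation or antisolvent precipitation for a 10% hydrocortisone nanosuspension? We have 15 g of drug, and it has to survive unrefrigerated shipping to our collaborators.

I'd bead mill. It handles 10% solids at small scale, whereas homogenisation usually needs more material, and precipitation leaves solvent that encourages growth.

1. Trial 5 mL batches, using 0.5 g each, with 1 to 2% HPMC or PVP plus 0.1% SDS.
2. Mill cool with an equal bulk volume of 0.3 to 0.5 mm zirconia beads to about 300 nm. Keep a coarser sample too, since finer particles may ripen faster.
3. Hold samples at 40 °C and cycle others between 4 and 40 °C for two weeks. Check undiluted by microscopy before and after, and run DLS diluted with filtered, drug-saturated vehicle. Reject batches with needles or other large crystals even if DLS is steady, as it misses sparse ones.

Ripening is your main shipping risk because hydrocortisone dissolves to about 0.3 mg/mL. If crystals grow, try gentler milling and more polymer, or freeze-dry with 5 to 10% trehalose and confirm redispersion. Homogenisation is preferable mainly if bead contamination is unacceptable.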